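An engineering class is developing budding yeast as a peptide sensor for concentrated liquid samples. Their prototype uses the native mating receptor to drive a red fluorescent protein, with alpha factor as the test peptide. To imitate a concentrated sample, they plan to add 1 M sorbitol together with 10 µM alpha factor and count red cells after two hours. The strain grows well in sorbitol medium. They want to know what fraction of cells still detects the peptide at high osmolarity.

Dead yeast can fluoresce red without making any reporter, so a red cell has not necessarily detected anything.

**1. Why does good growth in sorbitol fail to validate this assay?**

Tolerating one stimulus does not predict surviving two. Sorbitol with this much pheromone can kill about a third of cells in two hours, and these could be scored as successful detections.

**2. What should the class change?**

They should use 0.75 M KCl, which usually kills well under a tenth under the same pheromone treatment, despite being the stronger osmotic shock. The reason is unknown and the evidence covers few strains, so they must check their own sensor.

**3. How should they calculate the responding fraction?**

They should run untreated, peptide-only, osmolyte-only and combined samples, stain with 0.01% methylene blue, and score several hundred cells each. The responding fraction is red cells that are not blue divided by all cells that are not blue. They should also report the dead fraction, and treat reporter-free cells identically to reveal false red signal.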